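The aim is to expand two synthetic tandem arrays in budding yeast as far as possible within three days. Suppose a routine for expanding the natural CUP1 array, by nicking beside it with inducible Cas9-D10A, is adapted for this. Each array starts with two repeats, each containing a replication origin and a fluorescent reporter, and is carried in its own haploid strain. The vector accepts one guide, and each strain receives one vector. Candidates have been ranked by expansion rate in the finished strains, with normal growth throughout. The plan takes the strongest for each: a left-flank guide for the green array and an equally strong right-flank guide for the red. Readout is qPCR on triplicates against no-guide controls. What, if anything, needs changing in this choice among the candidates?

The first thing to check is whether a left-flank and a right-flank guide can both work. A nick drives expansion when a replication fork runs through the array, collapses at the nick, and restarts by invading an earlier repeat. The useful side therefore depends on fork direction, and a preference established at CUP1 need not transfer. Your repeats each carry an origin, however, so forks can travel outwards towards either flank. More decisively, you ranked the guides in the finished strains, so fork direction, nicked strand and local chromatin are already reflected in the result.

Could that advantage fade as the arrays grow? Three days allows roughly 30 to 45 generations in dividing cultures. The target lies outside the repeats, and copying should restore it, so it is neither used up nor multiplied. One nick per array remains the demand on Cas9 however long the array becomes. Added repeats also bring added origins, which should keep supplying outward forks. Very long arrays may contract more often or burden the cells, and a saturated culture would stop expanding them, but none of those limits favours a weaker guide.

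A strong nicking guide could lose overall by slowing division, but you saw normal growth throughout. The two chosen guides cannot interfere with each other or jointly excise an array, because they never share a cell. Nicking both flanks of one array is not an option with one guide per vector and one vector per strain.

Finally, repeats containing origins can loop out as replicating circles, which qPCR would count along with chromosomal copies. Without a centromere, these tend to stay in mother cells, whereas chromosomal gains pass to the whole lineage. I would expect them to add some background in a dividing population, with little reason to reverse the ranking.

Nothing in the choice needs changing. Go ahead with the strongest left-flank guide for the green array and the strongest right-flank guide for the red.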